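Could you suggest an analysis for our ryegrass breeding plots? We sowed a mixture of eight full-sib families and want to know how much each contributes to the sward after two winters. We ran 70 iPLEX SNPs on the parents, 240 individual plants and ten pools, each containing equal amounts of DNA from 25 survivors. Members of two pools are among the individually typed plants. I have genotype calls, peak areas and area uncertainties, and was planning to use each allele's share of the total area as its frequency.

The most useful change is to subtract each peak's uncertainty from its area first. An absent allele often receives a small area, probably from baseline noise, so raw shares pull homozygotes toward the middle, especially in weak reactions. Subtraction can tighten those clusters markedly while barely moving heterozygotes.

1. For every plant and pool, calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B.

2. Mark assays missing where x + y is below about 3. Tune that cutoff by inspecting uncalled assays, keeping those with adequate signal. Set remaining negative values to zero.

3. Calculate p = atan2(y, x) / (π/2), in radians.

4. For each SNP, find the mean and standard deviation of p among plants called AA, AB and BB. Plot sqrt(x² + y²) against p, with and without subtraction, to see whether the homozygotes tighten.

5. For each parent, evaluate the three normal densities at its p and normalise them into genotype probabilities. Its B frequency is P(AB)/2 + P(BB). Average the two parents of each family.

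6. Convert pool values to frequencies by linear interpolation through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping beyond the ends. All three anchors matter, because pure BB can read near 0.75, and correcting heterozygote imbalance alone cannot fix that.

7. Fit pool frequencies to the family averages by nonnegative least squares, then rescale the contributions to sum to one. Weight each SNP by (m₁ − m₂)² / (s₁²/n₁ + s₂²/n₂), using the means, standard deviations and sizes of the two clusters bracketing the pool's p.

Compare your two pools of known plants with their allele counts, especially at rare alleles, where subtraction could erase a real peak. Try raw areas too, because support for subtraction rests on cluster plots from one panel, and the angular scale has not been shown to beat a simple ratio. With 70 SNPs, treat the contributions as rough.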